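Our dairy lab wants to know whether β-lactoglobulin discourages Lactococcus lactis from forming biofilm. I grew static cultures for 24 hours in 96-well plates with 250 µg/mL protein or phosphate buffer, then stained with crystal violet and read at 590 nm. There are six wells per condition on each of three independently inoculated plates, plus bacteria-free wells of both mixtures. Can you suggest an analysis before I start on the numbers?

The dye that a protein holds in a bacteria-free well is not necessarily a fixed amount that also appears in a culture. It can even exceed the whole culture signal. Cells may degrade the protein or compete with it for plastic, though these explanations are untested. Deducting your protein-only reading could therefore suggest inhibition where there is none.

Start by averaging the replicate wells and graphing all four conditions uncorrected. Make sure untreated Lactococcus stains clearly above bacteria-free buffer wells, or you have too little biofilm to see a loss.

Next, use those bacteria-free buffer wells as the blank for both cultures. Run a paired comparison of protein and buffer cultures over the three plates. Present the gap between the two bacteria-free conditions as a separate measure of interference.

I cannot say whether β-lactoglobulin interferes in your system, so inspect that gap. If it is negligible beside the effect you care about, the blank hardly matters. If protein alone outstains the treated culture, do not subtract it and round the negatives to zero. Count viable attached cells if doubt remains.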